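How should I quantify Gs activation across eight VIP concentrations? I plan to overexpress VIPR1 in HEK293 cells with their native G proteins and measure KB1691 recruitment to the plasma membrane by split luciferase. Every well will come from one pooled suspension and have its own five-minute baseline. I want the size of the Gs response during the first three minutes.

Best answer: Uneven transfection is the usual worry, but pooling the cells and normalising to each baseline takes care of that.

Look instead at your reliance on one probe to say which protein is active. A probe earns its reputation against a limited set of alternatives, and any untested one that it detects gets booked to the target. Chromatin researchers meet this when they map the silencing complex HUSH through its subunit MPP8. That protein also binds the genome independently, so its signal can rise where HUSH is being lost.

Your second source is Gq/11. VIPR1 activates it at the plasma membrane, and its brief contribution falls early, just where you intend to measure, so you would overstate Gs.

KB1691 reports Gq/11-dependent activity too, so block that pathway. Split the suspension, add 1 µM YM-254890 to one half and 0.1% DMSO to the other, and incubate for 30 minutes at 37°C. Run all eight concentrations and vehicle in both halves without washing the inhibitor out. Divide each well by its baseline, subtract the matching vehicle, and build your Gs curve from the inhibited half.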